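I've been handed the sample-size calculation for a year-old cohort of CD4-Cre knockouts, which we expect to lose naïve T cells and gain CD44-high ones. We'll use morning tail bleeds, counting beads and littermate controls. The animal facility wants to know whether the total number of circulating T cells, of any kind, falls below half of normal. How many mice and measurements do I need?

A subset that grows amid general loss makes me wonder whose descendants it contains. When a deletion is harmful, the few cells it misses can repopulate the space. With CD4-Cre they turn CD44-high, so they can pass for mutant memory cells and conceal how many mutants have gone.

That may well happen in these mice. It only misleads, though, if I attribute the cells to a genotype. The facility wants the total, and an undeleted T cell belongs in that total just as much as a mutant one. No genotyping result could change the answer.

I'll estimate between-mouse variation from a pilot bleed, run the usual power calculation on log counts against the half-normal threshold, and schedule one bead-based CD3 count per animal.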